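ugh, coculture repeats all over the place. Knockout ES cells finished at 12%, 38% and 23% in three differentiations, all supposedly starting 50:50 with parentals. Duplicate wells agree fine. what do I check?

Check the real starting ratio first. Agreeing duplicates point to something shared within each setup, and counting errors or unequal attachment get amplified over a differentiation. Run flow on the mix and on a spare well about 12 to 24 hours after plating, then compare the final knockout:parental ratio with that baseline.

Next is total density. Crowding can protect losers with mitochondrial defects, probably by depleting the proline needed to kill them, so see whether the 38% run was the most confluent. Labs' results are mixed and your knockout may differ, so try half, normal and double seeding density, with fixed medium volume, daily feeds and harvest times.

Then match the starting cultures for passage, confluence and medium batch, and include monocultures to catch a bad week for either line.

The knockouts fell below 50% all three times, so provided they started near there, your direction is already consistent.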